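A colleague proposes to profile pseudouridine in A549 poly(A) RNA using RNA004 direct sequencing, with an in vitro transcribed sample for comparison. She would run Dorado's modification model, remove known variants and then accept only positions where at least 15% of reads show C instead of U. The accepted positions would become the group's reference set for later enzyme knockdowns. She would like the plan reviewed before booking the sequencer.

The 15% rule risks omitting real targets, as some synthetic sites show next to no mismatch despite full modification and clear detection by Dorado. She should define the set by Dorado occupancy corrected against her unmodified sample, keeping low-mismatch positions eligible. Reports from different labs conflict, so she should compare both measurements with that sample at several independently verified, strongly modified A549 sites, with 20 reads minimum. Should both be weak, she needs a synthetic standard before trusting absences. Should mismatch stand out, she can cite it as support. Should only Dorado stand out, she should proceed on its corrected calls.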